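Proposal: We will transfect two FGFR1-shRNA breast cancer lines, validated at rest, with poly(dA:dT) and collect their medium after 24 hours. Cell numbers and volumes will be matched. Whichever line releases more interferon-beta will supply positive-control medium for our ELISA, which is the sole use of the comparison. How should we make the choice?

Review: Unequal cell density would be the standard objection, but you have matched it. The plan also resembles a risky design, in which a depletion verified beforehand may be reversed by treatment. Indeed, poly(dA:dT) can restore silenced FGFR1 mRNA within a day, even when control levels stay flat. Anyone inferring gene function must therefore measure the target at harvest, and abandon RNA interference if it rebounds.

That error needs a claim about the gene, however, and you make none. FGFR1 may well return, but the richer medium is still the richer medium. Measure interferon-beta by ELISA in replicate cultures, diluted into the standard curve's range, and choose the higher producer. No further FGFR1 measurement is needed.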